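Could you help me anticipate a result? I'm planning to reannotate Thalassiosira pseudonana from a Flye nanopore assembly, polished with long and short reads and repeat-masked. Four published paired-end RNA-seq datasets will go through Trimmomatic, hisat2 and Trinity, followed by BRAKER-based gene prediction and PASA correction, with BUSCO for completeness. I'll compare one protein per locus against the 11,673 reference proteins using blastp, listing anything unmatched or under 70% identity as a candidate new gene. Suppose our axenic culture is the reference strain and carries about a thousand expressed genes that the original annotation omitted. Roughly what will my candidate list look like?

Let's draw two columns, our proteins and the reference proteins, and ask what differs besides the omitted genes. The strain is the same, so allelic differences and residual errors after polishing should leave most shared proteins far above 70% identity. The larger difference is the annotation method, whose errors won't cancel between columns.

Could BRAKER invent enough genes to dominate our list? It would need to contribute more than about a thousand false, unmatched loci. In a compact, repeat-masked genome, with training from four RNA-seq datasets, some short spurious models and escaped transposon proteins are likely, but hundreds seem more plausible than thousands. BUSCO won't measure this, since it checks conserved genes, so we look at transcript support and homologues in other diatoms.

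Next, known genes can look new if the old model used another reading frame or substantially different exons. Simple extensions and splits usually won't do this, because blastp reports local identity and the shared segment still matches almost perfectly. We should get a modest addition here, which we can recognise by mapping the old models onto our assembly.

We also lose some real genes. An omitted gene with an annotated paralogue above 70% identity won't make the list, and masking or weak expression may hide others. That trims recovery, but would remove most of the thousand only if they were predominantly recent duplicates or repeats, which we have no particular reason to assume.

So we should expect on the order of a thousand candidates, very roughly 800 to 1,800, including most of the omitted genes and a smaller share of artefacts and revised models. Most should have RNA-seq support, and many will probably be short or lack a known function. We can call them newly annotated once they have that support and no corresponding old model at their locus.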